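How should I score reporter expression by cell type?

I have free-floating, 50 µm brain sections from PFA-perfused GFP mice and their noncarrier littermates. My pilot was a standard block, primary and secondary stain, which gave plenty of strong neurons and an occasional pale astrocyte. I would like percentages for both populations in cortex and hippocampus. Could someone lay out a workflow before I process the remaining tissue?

The most useful addition is a comparison with and without heat-induced antigen retrieval. After aldehyde fixation, astrocytes that express GFP may stain poorly even beside excellent neurons. Masked epitopes are the likely reason. Scaling up your pilot could therefore make widespread expression look neuronal, with perfectly clean controls.

1. Sort adjacent sections from every mouse into a heated and an unheated group, with noncarrier sections in each.
2. Wash them. Hold the heated group in **0.1 M Tris (pH 8.0) plus 50 mM glycine at 80°C for 15 minutes**. Allow it to cool, then rinse in 0.1 M phosphate buffer. Don't count on Triton or cold glycine to do this job.
3. Block everything for 12 hours at 4°C in phosphate buffer containing 10% horse serum and 0.4% Triton X-100.
4. Add rabbit anti-GFP and a NeuN or GFAP antibody from a different species, initially at 1:1,000 in blocking solution, for another 12 hours at 4°C. Include S100β or SOX9 for cortex, where GFAP misses many astrocytes.
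5. Wash, leave in fluorescent secondaries at 1:1,000 overnight at 4°C, wash again and mount.
6. Use one confocal configuration that captures dim cells. Heat can shift background, so threshold each group against its own noncarriers.
7. Calculate double-positive cells divided by all marker-positive cells, separately for each region and cell type.

If heating increases the fraction and noncarriers remain blank, use it for the whole project, provided structure and marker staining are preserved. If there is no improvement, as may happen with light fixation or strong astrocytic expression, leave it out. Save some unheated tissue for native fluorescence and heat-sensitive markers.

The backing for this recipe is narrow and qualitative, and it may not be optimal for your antibody. Your own paired counts are the check.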